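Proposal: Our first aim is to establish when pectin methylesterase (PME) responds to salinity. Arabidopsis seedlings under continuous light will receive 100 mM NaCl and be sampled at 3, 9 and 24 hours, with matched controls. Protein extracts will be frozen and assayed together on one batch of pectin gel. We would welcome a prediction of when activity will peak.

Review: Every time point is read under the same assay conditions, away from those that distinguished the plants. Control exerted by an enzyme's immediate environment ends when that environment is exchanged. Since the seedlings' salt exposure is not reproduced in the gel, expect a flat curve, falsely suggesting that nothing happens all day.

Salt appears to speed up existing PME without increasing its amount, so follow the timing in the wall. Dot-blot pectin with 2F4, which detects de-esterification, and add a one-hour sample. The signal rises that early and is clearest at 24 hours. To test direct stimulation, prepare three or more independent extracts with 500 mM KCl and no NaCl, and compare each on gels with and without 100 mM added NaCl.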